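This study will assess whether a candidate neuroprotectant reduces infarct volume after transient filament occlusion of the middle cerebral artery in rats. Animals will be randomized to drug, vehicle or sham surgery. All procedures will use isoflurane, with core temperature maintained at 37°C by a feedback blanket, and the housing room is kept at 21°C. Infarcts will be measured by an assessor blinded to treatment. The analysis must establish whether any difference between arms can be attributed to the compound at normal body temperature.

**Expected course.** Without recovery warming, we expect all arms to cool to roughly 34.5°C about 45 minutes after waking, because impaired thermoregulation outlasts isoflurane clearance. We will assume no compensating fever. That depends on hypothalamic involvement, and even warmed hypertensive rats generally stay around 37–38°C after occlusion. The early fall is extrapolated from animals without stroke, so a pilot will check it in both sham and occluded rats.

**Measurement.** Implanted loggers will sample every five minutes for 24 hours, since spot checks from two hours onward could miss the trough. Cage-side air temperature will be recorded.

**Control.** Cages will sit half over a 37°C mat for six hours, and longer if temperatures subsequently fall.

**Analysis.** We will derive each animal's minimum, time to minimum and time below 36°C, and report absolute values by arm. Agreement between arms will not establish normothermia, as all could be cold. Because cooling is protective and might amplify drug effects, we will claim benefit at normal temperature only if the recordings confirm that condition.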